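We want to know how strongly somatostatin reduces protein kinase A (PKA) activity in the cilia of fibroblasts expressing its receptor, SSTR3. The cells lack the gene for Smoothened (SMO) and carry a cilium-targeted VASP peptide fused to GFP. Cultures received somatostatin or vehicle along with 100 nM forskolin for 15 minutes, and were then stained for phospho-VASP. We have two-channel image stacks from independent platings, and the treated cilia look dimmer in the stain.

Begin with what makes a cilium bright. Let N be its amount of peptide and f the fraction phosphorylated, which rises with PKA activity. The mean intensities are approximately

P = a × N × f + Bp for the stain, and

G = b × N + Bg for GFP,

where a and b are detection constants and Bp and Bg are local backgrounds. Subtracting the backgrounds and dividing removes N:

R = (P − Bp) / (G − Bg) = (a/b) × f.

Transcription appears nowhere in this expression. That matters when SMO mutants are being classified, because W622A/R632A/R633A lowers R even though it cannot induce Gli1. A635S, intended to make the pseudosubstrate a real substrate, also fails to induce Gli1 but lowers R less than wild type does. For such mutants, R and Gli1 must each be predicted and measured.

These cells have no SMO, however, and we are making no claim about transcription. A fall in R can simply be read as reduced ciliary PKA activity, and the procedure follows from the equations.

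1. Because f cannot exceed one, confirm by titration that the forskolin dose gives an intermediate response. Check that H89 blocks it, as expected for PKA.
2. Make sum projections and segment on GFP, which does not depend on f.
3. Expand each mask by about ten pixels, and use the surrounding ring's means as Bp and Bg.
4. Calculate R for each cilium, average it within each plating, and compare somatostatin with vehicle across platings.
5. To attribute a decrease to Gαi/o, repeat after 16 hours in 100 ng/mL pertussis toxin, which should block suppression by SSTR3.

The result applies only to cilia at the time of fixation. Experience with this reporter varies among laboratories, so let your own forskolin and H89 controls establish that it works in your line.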